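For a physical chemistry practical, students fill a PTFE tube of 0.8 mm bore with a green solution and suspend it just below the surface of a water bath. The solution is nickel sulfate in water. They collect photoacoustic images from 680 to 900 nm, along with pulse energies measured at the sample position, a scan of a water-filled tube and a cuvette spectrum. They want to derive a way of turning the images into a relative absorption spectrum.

Begin with one laser pulse. Absorbed light heats the liquid and produces an initial pressure p₀(λ) = Γ × μₐ(λ) × F(λ), where Γ describes the conversion of heat to pressure, μₐ is the absorption coefficient and F is the local fluence.

Next, ask whether μₐ in the tube is the same as in the cuvette. This fails for aqueous indocyanine green in narrow PTFE. That dye adsorbs and apparently aggregates on the wall, producing a ring, more nearly equal bands and a redshift of roughly 20 nm. It calls for inspection of cross-sections and sulfate standards scanned alongside. Here the absorber is itself nickel sulfate, a stable salt that stays dissolved, so the ordinary derivation holds.

With fixed beam geometry and a short water path, F is approximately proportional to the pulse energy E. At constant temperature, Γ and the detector sensitivity are constant across the sweep. The mean image signal is therefore M(λ) = E(λ) × [k × μₐ(λ) + b(λ)], where k collects the constants and b is the background per unit energy.

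Solving for absorption gives the procedure.

1. Draw one region around the tube and average it at every wavelength to obtain M.
2. Divide by the corresponding pulse energy, which leaves k × μₐ + b.
3. Process the water tube in the same way, using its own pulse energies, to estimate b.
4. Subtract to obtain the solute signal, S = M/E − M_water/E_water.
5. Divide S by its maximum, which cancels k.
6. Divide the cuvette absorbance A by its maximum over the same range, and overlay the curves.

Since μₐ = 2.303 × A/L for path length L, the two normalized curves should agree within measurement error. The students can report the result as the solution's relative absorption spectrum.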